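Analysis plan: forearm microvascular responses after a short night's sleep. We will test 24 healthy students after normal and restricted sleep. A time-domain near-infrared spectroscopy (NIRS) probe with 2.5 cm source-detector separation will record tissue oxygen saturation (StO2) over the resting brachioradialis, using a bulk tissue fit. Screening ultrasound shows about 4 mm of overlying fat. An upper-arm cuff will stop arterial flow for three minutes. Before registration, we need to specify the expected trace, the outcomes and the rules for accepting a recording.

Expected values will come from measurements with a similar instrument, geometry and muscle, because desaturation rates depend strongly on the device. For our setup, we expect a baseline near 70% and a first-minute fall of about 4 percentage points per minute, with roughly half of participants between 3 and 5.

We will not derive this rate from muscle oxygen consumption or continuous-wave publications, or assume that deeper sensing makes time-domain readings fall faster. Reported StO2 depends on the sampled volume and the algorithm, and these shortcuts can overestimate the slope about 2.5-fold.

1. We will predict the minimum as baseline minus rate times duration: 70 − 4 × 3 = 58%, provided the initial slope persists. Recovery should proceed at about 1 point per second and then overshoot.

2. The cuff will be released at a fixed time. A 40% release target would require over seven minutes, and any threshold taken from another device must first be piloted.

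3. Both visits will use the same marked brachioradialis site, with fat thickness recorded, since neighboring muscles can desaturate at different rates.

4. We will fit desaturation over the first minute, and reoxygenation from release until the trace crosses baseline.

5. Acceptance will require loss of the finger pulse throughout inflation. A shallow slope alone will not count as cuff failure.

6. If a second oximeter is used, we will collect paired recordings and plot their difference against their mean throughout the test before pooling. A small average bias can conceal disagreement that changes with saturation. We will also check for clipping at reporting limits, which distorts the minimum and overshoot area.

The evidence for these planning values is narrow and does not establish which type of instrument is more accurate. We will refine them with pilot recordings before registration.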